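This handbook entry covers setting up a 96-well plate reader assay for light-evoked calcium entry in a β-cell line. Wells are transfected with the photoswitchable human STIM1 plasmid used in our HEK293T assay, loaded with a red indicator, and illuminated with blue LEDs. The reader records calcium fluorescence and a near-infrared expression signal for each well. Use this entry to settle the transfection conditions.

Simply maximizing DNA could make a functional actuator look dead. With only endogenous Orai, higher expression can reduce responses, even if HEK293T performs consistently.

1. Titrate DNA downward too, because this behavior is documented in only one β-cell line and yours may differ.
2. Repeat with human Orai1 on the same transcript, since matching channel largely removes the dependence on expression.
3. Plot the fractional rise over baseline near 100 seconds against expression. Image individual cells too, because well averages mix brightness with transfection efficiency.
4. If responses drop, adopt lower expression, or co-expression once it demonstrably rescues bright cells.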